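When does a dependable label stop being dependable? In healthy zebrafish retina, a fluorescent reporter marks essentially all immune cells. After injury, many apparent macrophages lack it, possibly because activated cells turn it down, and a broader stain is needed to find them.

In mice with tagged synuclein, some deposits of this protein lack their customary phosphate marker, often in dying cells. Nobody knows why, but requiring the marker undercounts death. Both cases share a pattern: affected cells escape the label.

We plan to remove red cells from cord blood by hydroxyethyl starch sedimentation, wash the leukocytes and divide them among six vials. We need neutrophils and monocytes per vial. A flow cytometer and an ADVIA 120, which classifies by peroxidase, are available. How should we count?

Processing precedes identification here, so cells whose signal fades could be miscounted.

- The injury corresponds to sedimentation and washing.
- The reporter and phosphate marker correspond to myeloperoxidase.
- The overlooked cells correspond to neutrophils, except that these would inflate another category.

Dextran and density separation make neutrophils release myeloperoxidase, pushing some into the monocyte gate. With starch, this is a suspicion. Compare plots before and after processing, looking for neutrophils shifting left in the peroxidase plot with an unchanged nuclear (baso) pattern. Take the total from the baso channel, obtain fractions by flow cytometry with lineage markers, and multiply them by the cells per vial.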